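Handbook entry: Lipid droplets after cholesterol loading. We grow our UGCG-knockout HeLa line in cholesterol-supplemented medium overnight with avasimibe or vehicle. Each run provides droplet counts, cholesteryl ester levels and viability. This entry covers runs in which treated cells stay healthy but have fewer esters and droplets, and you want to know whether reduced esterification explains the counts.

Avasimibe can suppress glucosylceramide synthase alongside the esterifying enzyme SOAT. Cells with that synthase therefore need ceramide and hexosylceramide measurements, plus pactimibe and eliglustat comparisons.

1. Note the genotype. UGCG encodes the synthase, so this line has none to suppress and those extra controls are unnecessary.
2. Confirm that esters fell relative to vehicle, because this shows that the dose worked.
3. Check viability, because dying cells distort droplet counts.
4. Report the result as usual, as support for esterification driving droplet formation in this line.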